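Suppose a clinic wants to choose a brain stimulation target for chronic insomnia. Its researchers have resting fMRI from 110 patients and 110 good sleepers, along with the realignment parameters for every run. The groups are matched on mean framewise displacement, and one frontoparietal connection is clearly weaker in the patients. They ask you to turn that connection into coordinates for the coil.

First, find out whether movement produced that target. Constant fidgeting and occasional jolts can share a mean yet disturb connectivity differently. So describe each displacement trace by its size, spikiness, frequency balance and persistence. Average these features over runs, standardize them across people, and take about five principal components. Regress those from connectivity, adding more until partial least squares with permutations no longer predicts the residuals from the features. Compare the groups on the components, then refit with them as covariates. A surviving target is robust to measured motion, though breathing could still explain it.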